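To learn whether an enzyme moves charge across a membrane, biochemists drain the opposing voltage with valinomycin and watch for acceleration. But valinomycin can also directly slow one such enzyme, a nitric oxide reductase. The two effects may cancel, leaving the enzyme looking electrically neutral.

Microscopists use mirin, which blocks a DNA-digesting enzyme, to ask whether backtracked replication forks are scarce because they get destroyed. Mirin also disturbs a competing way of restarting replication, possibly causing more forks to backtrack, so their reappearance can exaggerate the destruction.

Each reagent touches two processes that feed one measurement, and one process gets all the credit.

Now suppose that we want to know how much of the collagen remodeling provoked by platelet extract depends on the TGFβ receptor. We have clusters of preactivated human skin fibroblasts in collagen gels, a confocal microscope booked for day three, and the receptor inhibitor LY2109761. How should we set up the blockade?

Like valinomycin and mirin, our inhibitor will be judged by the difference it makes, and that difference includes anything else it does to remodeling. Analogy cannot supply the direction, but here it is known to resemble the cancellation in the enzyme assay. Too much drug could make the extract seem to bypass the receptor.

LY2109761 suppresses TGFβ-driven remodeling near 2 µM, yet at 20 µM induces remodeling by itself through the MEK–ERK signaling pathway, probably by hitting another target. The cells stay alive and the receptor's SMAD messengers stay silent, so routine checks pass.

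Test 0.25, 0.74, 2.2, 6.7 and 20 µM against remodeling itself, with matched solvent, adding the drug 90 minutes before the stimulus. Run the series with extract, with pure TGFβ and with neither. Judge the extract at the lowest dose that silences SMAD and suppresses the response to pure TGFβ, while raising neither ERK activity nor remodeling on its own.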